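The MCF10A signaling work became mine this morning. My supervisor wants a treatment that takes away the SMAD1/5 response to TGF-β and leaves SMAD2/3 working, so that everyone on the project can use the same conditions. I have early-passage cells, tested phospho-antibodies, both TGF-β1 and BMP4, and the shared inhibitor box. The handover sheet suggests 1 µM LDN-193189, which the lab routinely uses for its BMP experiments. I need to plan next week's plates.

The suggestion makes sense for BMP, where that dose is enough. With TGF-β as the ligand, I should expect it to dim the phospho-SMAD1/5 band without erasing it. If I passed that around as our "off" condition, we could all end up underrating this branch.

What's missing is a touch of SB-431542, about 0.125–0.25 µM, on top of the LDN-193189. I picture ACVR1 with its kinase blocked, still holding SMAD1/5 within reach of TGFBR1. The picture may be wrong, but what I rely on is that SMAD2 phosphorylation tolerates mild TGFBR1 inhibition better than SMAD1/5 phosphorylation does.

Monday is for timing. I'll sample on either side of one hour and use the strongest point thereafter, because a signal that has already decayed would flatter any inhibitor.

Wednesday is the main plate. One well gets no ligand. The TGF-β wells get vehicle, LDN-193189 alone, low SB-431542 alone, 10 µM SB-431542 to shut down both branches, or 1 µM LDN-193189 with 0.0625, 0.125, 0.25 or 0.5 µM SB-431542. I'm bracketing because the range was worked out in only a few mammary lines. I'll also run BMP4 with and without LDN-193189. If that block works, a lingering TGF-β band gives me no reason to reorder the drug or dismiss ACVR1.

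After blotting both phosphoproteins and normalizing, I'll tabulate (inhibited − unstimulated) / (TGF-β alone − unstimulated). With only qualitative evidence to go on, I need my own figure for the remainder. The winner is the mixture with the least SB-431542 that leaves phospho-SMAD1/5 at baseline and phospho-SMAD2 close to vehicle.

Before sharing it, I want ID1 and ID3 induction well down and JUNB induction intact. Weaker JUNB means stepping the SB-431542 down. I'll also tell everyone to retitrate in other lines, to judge the block by blot, and to confirm phenotypes with SMAD1/SMAD5 deletion if possible, since partial knockdown can hide an effect.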